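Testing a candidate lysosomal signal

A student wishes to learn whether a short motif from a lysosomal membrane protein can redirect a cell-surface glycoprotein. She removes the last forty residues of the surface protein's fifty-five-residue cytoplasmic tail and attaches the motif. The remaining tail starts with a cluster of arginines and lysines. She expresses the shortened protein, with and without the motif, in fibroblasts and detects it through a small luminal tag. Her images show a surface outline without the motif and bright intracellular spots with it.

A membrane protein must leave the endoplasmic reticulum (ER) before a lysosomal signal can redirect it. Cutting a tail flush with the helix can prevent that exit by removing the basic residues that help position the helix, and a negative result then says little about the motif. Here, fifteen native residues remain, including the basic cluster. The junction is intact, and the conventional comparison is appropriate.

First, complete the set of constructs. Alongside the truncation with and without the motif, include one carrying a mutated motif of equal length. Use the lysosomal protein that supplied the motif as a positive reference.

Second, express them at low, comparable levels. Excess protein can overwhelm the sorting machinery and spill onto the cell surface.

Third, fix and permeabilize the cells, then stain for the tag and an independent marker of late endosomes and lysosomes, such as LAMP1. Spots alone do not identify an organelle. Acquire stacks through whole cells without saturating the detector.

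Fourth, draw the organelle mask from the marker channel alone. After background subtraction, calculate:

Delivered fraction = tag signal within the mask ÷ tag signal in the whole cell.

Fifth, average this fraction within each independent transfection and compare constructs across transfections. The truncation lacking the motif supplies the baseline, because ordinary turnover brings some surface protein to lysosomes.

Sixth, repeat with lysosomal protease inhibitors. A luminal tag may be destroyed on arrival, which would cause delivery to be underestimated.

Finally, interpret the difference. Enrichment above baseline that disappears when the motif is mutated shows that the motif is sufficient to direct this reporter to late endosomes and lysosomes. Comparison with the positive reference shows how complete the redirection is. The conclusion applies to the position tested, since some sorting signals depend on their distance from the membrane.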